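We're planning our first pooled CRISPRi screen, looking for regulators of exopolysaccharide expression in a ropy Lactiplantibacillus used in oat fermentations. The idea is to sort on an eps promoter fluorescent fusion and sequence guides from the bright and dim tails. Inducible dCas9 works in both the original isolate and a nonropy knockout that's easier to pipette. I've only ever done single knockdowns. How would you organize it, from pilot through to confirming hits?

I'd screen in the nonropy knockout, if the pilot supports it, and confirm in the original isolate. Ropy clumps mix guides and masquerade as bright cells, but blocking polymer synthesis may change how regulators affect the eps promoter, hiding some hits and creating others that fade in ropy cells. Check that the lesion spares the promoter and nearby regulators, though that alone doesn't make the strains equivalent.

Pilot both strains with nontargeting guides, a guide against the fluorescent protein and a few candidate regulators. Find an induction giving clear separation, usually five to eight doublings, and check singlet gates by microscopy. Allow the fluorophore to mature in aerated, neutral buffer. If the strains respond differently, screen the washed, dispersed original with a smaller regulator library.

Design about five guides per gene against the nontemplate strand near the start, plus a few hundred nontargeting controls. Aim for 100 transformants per guide, sequence the library to check evenness, and maintain 500 cells per guide thereafter. Electroporation is the likely bottleneck, so test it early.

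Sort the top and bottom 10% from three independent cultures, collecting at least 100 cells per guide per bin and saving unsorted samples. Call genes supported by multiple guides, using MAGeCK or similar.

Retest two guides per hit beside a nontargeting control in both strains by RT-qPCR, then measure the ropy isolate's polymer yield and texture in oat base. Base conclusions on the ropy isolate, and report effects confined to the knockout as background dependent. Watch for chaining, which inflates brightness, and use deletion and complementation for the best hits because CRISPRi also silences downstream genes.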